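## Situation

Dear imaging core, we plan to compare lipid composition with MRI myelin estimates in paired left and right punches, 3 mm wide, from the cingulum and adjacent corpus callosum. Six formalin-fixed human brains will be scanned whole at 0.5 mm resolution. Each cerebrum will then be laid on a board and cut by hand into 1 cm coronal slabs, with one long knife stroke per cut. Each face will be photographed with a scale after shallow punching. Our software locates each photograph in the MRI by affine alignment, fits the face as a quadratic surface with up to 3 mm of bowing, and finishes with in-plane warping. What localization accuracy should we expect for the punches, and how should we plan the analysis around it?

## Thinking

The number entered for each punch will be the mean MRI myelin estimate within a small cylinder. For that cylinder to match the assayed tissue, the hole must be identified in the photograph, the face placed at the correct depth, and the in-plane distortion undone.

Finding the hole should add little error, since the face is photographed after punching and the punches are shallow. Knife marks are also an unlikely problem, because a single stroke avoids sawing steps and gentle blade drift is what a quadratic describes well.

However, a smooth cut on the board is smooth in the MRI only if the brain deforms smoothly between scanning and cutting. Anatomically, the hemispheres are two heavy masses joined by limited midline tissue, and even after fixation they can shift or rotate relative to each other. One clean stroke could then cross them at different anteroposterior levels, leaving a step at the fissure in MRI coordinates. Affine alignment and a quadratic would approximate that step with a tilt, leaving opposite depth errors on the two medial walls. In-plane warping cannot correct depth, although it could make the overlay convincing.

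The callosum is continuous and tethers nearby tissue, so its punches should suffer least. The cingulum lies just above that tether, which limits its movement, but a fit driven by the whole face could still misplace it. Because the bundle is narrow, a modest error could bring cortex or callosal fibres into the cylinder. Pairing would not cancel opposite errors, and consistent handling could repeat a false asymmetry across all six brains.

A reasonable expectation, based on judgement, is about 1 mm where the surface model holds, with a real risk of 2 mm or more near the fissure. The plan is therefore to fit each hemisphere's half of every photograph separately, retaining its adjoining callosum. Each cylinder should then be shifted by 1 to 2 mm, including in depth, and left-right differences interpreted only where they survive those shifts, with the brain as the unit of replication.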